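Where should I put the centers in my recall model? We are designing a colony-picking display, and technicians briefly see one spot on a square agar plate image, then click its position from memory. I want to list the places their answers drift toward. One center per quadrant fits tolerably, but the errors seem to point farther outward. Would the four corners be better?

Choosing corners still assumes four, and there may be more. Estimate the whole density instead. Start about 500 random spots and pass each answer to a fresh viewer as the next target, for roughly 20 generations, until the distribution settles. Biases too faint to see in one response build up this way. Smooth the final positions with a Gaussian about 0.025 of the image width, and expect regions of unequal strength along edges and near corners. Any count depends on viewing time and smoothing, so state both and keep only peaks that persist across nearby widths.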